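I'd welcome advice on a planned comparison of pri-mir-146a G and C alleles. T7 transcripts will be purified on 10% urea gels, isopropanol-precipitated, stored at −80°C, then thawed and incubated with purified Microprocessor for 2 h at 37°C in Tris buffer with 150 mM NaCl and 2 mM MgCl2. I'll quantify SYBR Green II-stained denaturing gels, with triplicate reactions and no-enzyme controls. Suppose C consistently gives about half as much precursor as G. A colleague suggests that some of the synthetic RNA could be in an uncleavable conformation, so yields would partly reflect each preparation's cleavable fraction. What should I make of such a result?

Let's start with what our colleague's idea requires. We denature the RNA in urea, precipitate it and thaw it without a deliberate annealing step, so some molecules could end up misfolded or paired as dimers. A denaturing gel would hide those forms, and the no-enzyme lanes wouldn't reveal them. But a loss shared by both alleles drops out of our ratio. To explain the whole result, C needs half the cleavable fraction of G: if G were 90% cleavable, C would have to be about 45%.

How likely is that? We have two transcripts differing by one base, handled identically, whose main structure is a long hairpin. Such hairpins form rapidly once urea is removed, with far less scope for trapping than large RNAs with elaborate tertiary folds. We also give them two hours at 37°C in salt and magnesium. A stable dimer could survive that, but we have little reason to expect one to capture half of C while sparing G. A local change in stem pairing that alters how Microprocessor engages the RNA is much more plausible, and that is the allele effect we want to measure.

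We should also ask what a two-hour endpoint tells us. If G is approaching completion, the yield ratio could understate the rate difference. Less precursor could also mean that C is cut more often at unproductive positions, so we should look at the remaining substrate and other bands on the same gels. Neither possibility overturns the yield comparison.

So, with equal RNA inputs and bands in the stain's linear range, we should take the result at face value: C is processed into precursor less efficiently, giving about half the yield of G under these conditions. Misfolding is an unlikely explanation and needn't hold up the experiment. We would need a time course only to go further and claim a twofold difference in rate.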